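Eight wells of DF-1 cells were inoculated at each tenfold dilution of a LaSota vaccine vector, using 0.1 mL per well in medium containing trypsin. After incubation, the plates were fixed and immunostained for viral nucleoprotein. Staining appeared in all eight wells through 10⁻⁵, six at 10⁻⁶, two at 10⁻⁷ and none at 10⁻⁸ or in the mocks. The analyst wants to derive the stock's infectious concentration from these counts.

A well counts as positive only if it both becomes infected and reveals that infection. The expected positive fraction is therefore the probability of infection multiplied by the probability of detection.

When LaSota vaccines are judged by cell damage, that second factor can be small. DF-1 may look normal, and HEK293 may show only sporadic rounding, however well a GFP reporter performs. Such assays call for adherent Vero in serum-free VP-SFM, scored for aggregates and disrupted monolayers.

Here, antibody staining reveals viral protein regardless of cell shape. Detection does not rely on damage, so the ordinary calculation applies.

Let x be the log10 reciprocal of the last fully positive dilution, and d the log step. The mean endpoint is x plus the area under the curve of positive fraction beyond x. Summing trapezoids gives d(S − 0.5), where S totals the fractions from x onward and the initial fraction of one gets half weight. Converting to concentration for inoculum V gives:

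log10(TCID50/mL) = x + d(S − 0.5) − log10(V).

With x = 5, d = 1, S = 2 and V = 0.1, the result is 7.5, or about 3.2 × 10⁷ TCID50/mL by immunostaining on DF-1.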